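Filtering nanopore methylation calls by confidence does not thin coverage evenly. In human R10.4.1 data called with Dorado and Remora at about 36x per strand, discarding the least-confident 10% of calls genome-wide pushes about a tenth of CpG-island sites below a five-call minimum, while mean coverage still looks ample. That size rests on little evidence, so treat it as a rough guide. Promoters and GC-rich regions also lose disproportionately, and the pattern holds in mouse. Predicting dropout from mean coverage therefore underestimates it in these regions.

The filter causes the extra loss, but why confidence is low there is unknown. Lost sites might be ambiguous in most reads, or might start with so few reads that moderate filtering tips them under. Whether more sequencing rescues them is therefore open.

Unmethylated sites go missing far more often than fully methylated ones, which are barely affected. However, about half of the missing unmethylated sites are also missed by an unfiltered caller.

Measure the loss in pilot or existing data:

1. Fix the threshold genome-wide and record total and passing calls per site, handling strands as in your final analysis.
2. In each genomic context, count sites that meet your minimum before filtering but not after. Report those already below it separately. Base power calculations on passing calls in your targets.
3. Flag surviving sites whose discarded fraction exceeds the genome-wide one. These make up about two-fifths of human island sites. In CpG-rich promoters, expect precision in calling them methylated to be roughly 7 to 10 percentage points below that for such promoters overall. In CpG-poor promoters, flagged sites that are fully methylated or unmethylated are still classified accurately.

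R9.4.1 is not exempt: unmethylated sites go missing somewhat more often there too, and Nanopolish's filtering can lose about half of all sites. Dropout with newer models, pooled strands or other depths isn't established, so count it whatever your pipeline.

If few target sites are lost or flagged, proceed and report the loss. If many are, use Rockfish, which keeps every call. In human R10.4.1 data, it recovers about five percentage points more of the unmethylated sites than filtered Remora, and is more accurate at flagged CpG-rich promoter sites. It is computationally costly, cannot separate 5mC from 5hmC, and does not consistently improve genome-wide correlation with bisulfite. If you must keep Remora, try more sequencing where raw depth is near the minimum, and validate any looser filter against bisulfite data first.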